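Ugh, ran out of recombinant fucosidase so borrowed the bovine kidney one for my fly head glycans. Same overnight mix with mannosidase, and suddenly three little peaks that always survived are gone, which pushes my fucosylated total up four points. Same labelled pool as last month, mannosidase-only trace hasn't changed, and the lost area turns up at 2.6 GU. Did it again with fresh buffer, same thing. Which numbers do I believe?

Believe last month's numbers for now. My best bet is contaminating hexosaminidase in the bovine kidney preparation. It would uncap small GlcNAc-terminated glycans, letting mannosidase trim them to the single-mannose core, which runs at about 2.6 GU with 2-AB. Defucosylated glycans end up there too, so your total gets inflated.

The alternative is real fucose that the recombinant enzyme missed. Fly heads contain core alpha-1,3 fucose, but the bovine enzyme removes it slowly at best, and a PNGase F release would rule that linkage out.

One overnight run should separate these:

- Incubate a labelled, unfucosylated, GlcNAc-terminated standard such as G0 with and without the borrowed enzyme. A shift demonstrates hexosaminidase activity.
- Repeat your mix with the fucosidase inhibitor deoxyfuconojirimycin, if available. If the three peaks still vanish while known fucosylated peaks are protected, fucose removal isn't responsible.
- Digest your pool with mannosidase and a clean, broad-specificity hexosaminidase, without fucosidase. If the same three peaks fall to 2.6 GU, they weren't fucosylated.

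If contamination is confirmed, reorder the recombinant enzyme and warn the lender. Meanwhile, you can recalculate with those three peaks counted as unfucosylated. If the tests are negative or ambiguous, get masses for the peaks before accepting the extra four points.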